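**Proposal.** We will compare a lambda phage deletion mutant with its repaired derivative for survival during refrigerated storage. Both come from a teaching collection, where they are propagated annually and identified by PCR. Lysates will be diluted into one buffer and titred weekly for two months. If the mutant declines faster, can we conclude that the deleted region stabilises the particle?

**Review.** Your reference is assumed to contribute nothing of its own, despite a long independent history. Properties acquired before an experiment readily get credited to it. Protein prepared in bacteria, for instance, can already bear phosphate, probably from the host, which is then attributed to an enzyme added later.

Here, an unrelated coat mutation could make the deletion look destabilising. I only suspect this for lambda, but mutant and repaired herpesviruses can differ by a dozen or more protein-altering changes outside the target.

Please sequence the full genomes of the two lysates going into storage. Your conclusion holds if the deletion alone distinguishes them. If it doesn't, test independent mutants against several intact strains. Until then, claim only that the stocks differ, with other mutations not excluded.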